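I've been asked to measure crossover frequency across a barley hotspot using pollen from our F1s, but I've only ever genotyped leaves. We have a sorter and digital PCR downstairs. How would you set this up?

I'd sort pollen nuclei and genotype them intact by digital PCR, which works in barley. First check that your instrument accepts nuclei and ideally reads four colours.

Choose a SNP on each side of the hotspot and design differently labelled probes for all four alleles, testing them on parental and F1 leaf DNA. Collect mature anthers from three to five F1s separately, break the pollen in cold nuclei buffer, filter at about 30 microns, stain and sort the haploid nuclei. Load at roughly 0.1 nuclei per partition or less to limit doublets. If amplification is poor, try a protease pretreatment.

Score only partitions with exactly one allele at each marker. The percentage with nonparental combinations is your uncorrected distance in centimorgans, and the two reciprocal classes should be about equal. Aim for 100 recombinants, giving roughly 20% precision at 95% confidence if background is low. That means 10,000 scored nuclei at 1 cM, or 100,000 at 0.1 cM. Start with plenty of pollen, since each grain supplies three genetically identical nuclei.

Run nuclei from mixed parental pollen first, then alongside every F1 batch. Any recombinants there are false, and over short intervals they can be as frequent as real ones. This background varies between setups and runs, so measure your own, subtract it from the F1 rate and include both counts in your error estimate. If the hotspot spans only a few kilobases, its rate may fall below that background. In that case, use nested allele-specific PCR on diluted pollen DNA, with F1 leaf DNA as the negative control, and sequence the products to map breakpoints.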